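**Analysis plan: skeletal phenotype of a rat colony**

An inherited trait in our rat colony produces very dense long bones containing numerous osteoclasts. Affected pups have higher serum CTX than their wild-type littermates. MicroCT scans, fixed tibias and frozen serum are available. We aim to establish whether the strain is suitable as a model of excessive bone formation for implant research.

**Primary endpoint.** The decision will rest on resorption per cultured osteoclast. In mice, serum CTX can be more than twice normal despite almost no resorptive activity, probably reflecting many osteoclasts on an enlarged surface. Rats may behave likewise. CTX/TRAcP 5b will be supportive only, because one trafficking fault could suppress both resorption and TRAP secretion. Evidence for that ratio is thin, so we will check it against the cultures.

**Sampling.** About six pups per genotype will be collected young, in case survival is short. If scans show bone occupying the marrow cavity, spleen will supply precursors for both groups.

**Cultures.** We will first confirm that these mouse conditions suit wild-type rat cells. Mineral-coated 24-well plates will receive one million splenocytes per well, 25 ng/ml M-CSF and 50 ng/ml RANKL, with feeding every second day for seven days. Because coatings report only mineral dissolution, longer cultures on bone slices will test collagen digestion through CTX in the medium.

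**Calculation.** Multinucleated TRAP-positive cells will be counted in parallel wells. Resorbed area will be measured after removing cells with 10% bleach. Each rat will contribute one resorption-per-osteoclast value per readout. We will estimate the affected/wild-type ratio with its confidence interval, having fixed a margin in advance from wild-type variability.

**Decision rules.**

- If osteoclasts form and the interval is wholly below the margin, we will declare defective resorption and reject the model, regardless of serum values.
- If it is wholly above on bone, the cells are intrinsically functional. Acceptance will still require increased formation by calcein labeling, and a defect imposed by the animal's environment will remain possible.
- If it crosses the margin, we will add rats.
- If few osteoclasts develop, we will investigate differentiation.

**Supporting checks.** We will examine ruffled borders and acridine orange acidification. Thick osteoid or cupped metaphyses will prompt serum calcium, parathyroid hormone and gastric pH measurements to investigate accompanying rickets.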